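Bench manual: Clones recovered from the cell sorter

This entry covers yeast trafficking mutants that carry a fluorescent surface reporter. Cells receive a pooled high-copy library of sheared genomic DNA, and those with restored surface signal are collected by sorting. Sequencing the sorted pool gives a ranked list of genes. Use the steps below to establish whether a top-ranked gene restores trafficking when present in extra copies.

1. Isolate the enriched plasmid and sequence both insert ends, since a gene list hides breaks within coding regions.

2. Translate any frame that crosses into vector through to its stop, because the resulting tail may cause the rescue.

3. Build the whole wild-type gene, untagged and with native flanks, in that backbone. A C-terminal epitope could imitate the tail and give false confirmation.

4. Measure it alongside the recovered plasmid and empty vector in one cytometer session. Credit copy number only if it restores comparable signal, since this construct is known to encode normal protein.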